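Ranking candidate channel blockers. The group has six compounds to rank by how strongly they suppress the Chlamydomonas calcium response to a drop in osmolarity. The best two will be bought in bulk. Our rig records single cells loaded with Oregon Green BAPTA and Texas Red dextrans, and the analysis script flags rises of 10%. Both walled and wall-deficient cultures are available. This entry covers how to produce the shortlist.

1. Screen in walled wild type, because inhibition is measurable only when controls respond. Wall-deficient cells sound easier to stretch, yet can give no hypo-osmotic spikes, making every compound look effective. Few strains have been examined, so check any substitute beside a walled control.
2. Perfuse with buffer containing about 300 µM free Ca²⁺, since high calcium provokes spontaneous spikes.
3. Change quickly to water with 50 µM CaCl₂, keeping compound or vehicle present. Merely halving the buffer strength is insufficient.
4. Acquire 3-5 frames per second to resolve events lasting about two seconds.
5. Reset the script to flag green/red ratios more than 3% above baseline for two successive frames. Real spikes average roughly 6%, below its present setting. Check the false alarm rate in unshocked cells.
6. Confirm that roughly half or more of vehicle controls respond and that 10 µM ruthenium red largely silences them. This establishes that the assay can reveal a block.
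7. Rank by inhibition = 1 − (treated responding fraction / vehicle responding fraction), with confidence intervals, because small samples can shuffle the order.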